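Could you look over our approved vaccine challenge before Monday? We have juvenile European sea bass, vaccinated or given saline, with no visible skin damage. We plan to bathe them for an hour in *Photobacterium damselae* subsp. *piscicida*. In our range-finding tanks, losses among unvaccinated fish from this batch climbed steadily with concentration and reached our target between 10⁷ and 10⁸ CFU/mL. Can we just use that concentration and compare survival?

It would be a mistake to conclude from that high concentration that your fish need wounding. A small tail cut under anesthesia is useful when brief dips leave mortality low and unrelated to dose, as happens in intact yellowtail kingfish. Your losses already climb with concentration, so the hour-long bath is getting bacteria into your bass. Go ahead with intact fish at the concentration giving about 60–80% control mortality. Keep the exposure time unchanged, verify the bath by plate count, and calculate relative percent survival as 100 × (1 − vaccinated mortality/control mortality).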